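"Inactive means harmless," a fly geneticist might suppose when choosing a control for a neuron-silencing toxin. In fact the inactive protein can blunt larval attraction to a scent, possibly by indirect toxicity. The gap between control and silenced larvae is then smaller than the full loss of behaviour.

A yeast biologist may be equally trusting of an hour at 37°C, used to disable a heat-sensitive protein. That hour can hinder stress granule formation even in normal cells, masking a mutant's defect. Both comparisons start from a displaced baseline.

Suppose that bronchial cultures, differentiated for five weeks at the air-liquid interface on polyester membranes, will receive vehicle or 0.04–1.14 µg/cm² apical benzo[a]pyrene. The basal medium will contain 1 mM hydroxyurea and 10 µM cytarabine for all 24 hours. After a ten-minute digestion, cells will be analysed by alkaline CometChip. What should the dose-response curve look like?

Notice that even the control undergoes a substantial treatment. Where such handling imitates the test agent, part of the scale is spent before the comparison begins.

| System | Trusted baseline | Its own effect |
|---|---|---|
| Fly | Inactive toxin | Weaker attraction |
| Yeast | Warmed normal cells | Fewer granules |
| Airway | Vehicle plus inhibitors | More DNA breaks |

Expect a curve that starts high and has less room to climb, inviting an underestimate of benzo[a]pyrene damage. The rows share a pattern, with no common mechanism implied.

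The fact to learn is that differentiated bronchial cultures are damaged by inhibitor levels that monolayers tolerate. The reason is unknown. As with warming the yeast, the step is necessary, so make it gentler. Titrate both drugs downward at a fixed 100:1 ratio, centring on 0.25 mM hydroxyurea and 2.5 µM cytarabine, and include an arm without them. Give every level its own vehicle control. At quarter strength, expect controls around 20% tail DNA and detectable benzo[a]pyrene damage from about 0.57 µg/cm².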